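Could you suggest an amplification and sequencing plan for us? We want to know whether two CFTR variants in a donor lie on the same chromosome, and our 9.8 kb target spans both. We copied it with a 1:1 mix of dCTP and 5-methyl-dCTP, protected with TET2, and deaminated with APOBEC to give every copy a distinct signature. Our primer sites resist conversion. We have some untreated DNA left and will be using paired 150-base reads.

What stands out is that you need nearly 10 kb intact after TET2/APOBEC treatment. Ordinary dNTPs seem sufficient once the signatures are fixed, yet they can leave you with almost no full-length product. Use 5-methyl-dCTP again in the PCR. It can make such templates amplify efficiently, and because it pairs with G, your signatures survive.

1. Pick a long-range polymerase that reads through uracil and incorporates 5-methyl-dCTP, ideally one supplied without premixed nucleotides.

2. Assemble 50 µl containing converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. Add 200 µM each of dATP, dGTP and dTTP, plus 100 µM dCTP and 100 µM 5-methyl-dCTP.

3. Prepare a matching tube with standard dNTPs. Support for the additive is limited and these amounts are starting points, so you need to check it with your enzyme.

4. Heat to 94 °C for two minutes. Cycle at 94 °C for 15 seconds, your annealing temperature for 30 seconds, and 65–68 °C for 10–15 minutes. Methylated products may require stronger denaturation.

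5. Sample both tubes between cycles 15 and 30, and adopt the lowest cycle number giving enough 9.8 kb product on a gel. If the band is weak, adjust the methylated fraction first and the extension temperature second.

6. Sequence to at least 100-fold coverage per template, and sequence the untreated DNA to restore the original bases. Confirm that roughly 40–60% of cytosines converted, and count distinct signatures to estimate template numbers.

7. Screen for chimeras, which switch haplotype partway along a molecule. Build each haplotype from at least ten templates, since you should expect roughly seven substitution errors in each. Then see whether your two variants share a consensus.

Remember that the product is artificially methylated, which could affect later cloning, restriction digestion or direct long-read basecalling.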